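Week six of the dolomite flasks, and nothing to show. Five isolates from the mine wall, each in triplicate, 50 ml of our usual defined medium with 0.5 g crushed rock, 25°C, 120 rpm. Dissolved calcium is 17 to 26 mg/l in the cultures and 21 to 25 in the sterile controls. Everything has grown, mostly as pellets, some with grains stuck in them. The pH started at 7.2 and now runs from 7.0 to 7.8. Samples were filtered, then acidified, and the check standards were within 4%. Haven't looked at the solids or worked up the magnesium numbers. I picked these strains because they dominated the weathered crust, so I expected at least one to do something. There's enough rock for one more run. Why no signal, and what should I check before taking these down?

Most likely my medium isn't eliciting dissolution, since at pH 7.0 to 7.8 there's no bulk acid attack and dolomite reacts slowly. Buffer could be absorbing acid, nitrate or amino acid use could be generating alkalinity, or plentiful nutrients could be suppressing weathering. But calcium alone can't establish a negative. Values below the controls hint at loss into phosphate, oxalate, carbonate or biomass, all of which I filtered out.

I'll work up magnesium first, since it mostly stays dissolved. Dolomite releases about 0.6 mg Mg per mg Ca, so magnesium above the controls with flat calcium would point to hidden dissolution. If both are flat, there was probably little.

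Before taking anything down, I'll save supernatant for alkalinity and organic acids, then compare pellet grains with control grains by SEM-EDS for pits and coatings, using XRD for precipitates. Etching only inside pellets would mean local attack. Digesting pellets won't help, because trapped rock would swamp the result.

Before spending the last rock, I'll pilot on bought dolomite, comparing usual, one-tenth and no added carbon, each with ammonium or nitrate, minimal buffer and about 0.1 mM phosphate. The best condition gets the final run, with washed grains, weekly magnesium readings, and sterile and rock-free controls. If that's flat too, these strains may simply inhabit the crust.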